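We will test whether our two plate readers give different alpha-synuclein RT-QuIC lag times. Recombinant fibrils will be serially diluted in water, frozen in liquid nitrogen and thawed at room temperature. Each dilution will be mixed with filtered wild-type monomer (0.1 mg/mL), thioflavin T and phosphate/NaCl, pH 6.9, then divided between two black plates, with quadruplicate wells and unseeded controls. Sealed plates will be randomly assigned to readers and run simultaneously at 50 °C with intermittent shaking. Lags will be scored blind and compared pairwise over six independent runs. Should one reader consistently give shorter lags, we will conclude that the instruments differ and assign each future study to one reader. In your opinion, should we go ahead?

What matters to me here is whether anything other than the readers could make one plate consistently faster. The seed handling is the first candidate. Freezing and thawing alpha-synuclein fibrils in water could fragment or partly disassemble them, and dilute seeds can stick to plastic. That would matter for measuring absolute seeding potency. Here, however, each dilution is mixed with substrate before being divided, so both readers receive material with the same history. Severe loss of activity would show up as seeded wells behaving like the unseeded controls.

Next I consider the temperature. Shaking at 50 °C can encourage spontaneous aggregation and evaporation, but filtering the monomer removes larger pre-existing aggregates, the unseeded wells reveal background conversion, and the plates are sealed. Random assignment should stop loading order or plate differences from consistently favouring one reader, while simultaneous runs remove differences in reagent age.

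The readers may reach different actual temperatures or shake with different force at identical settings. Their optics may also differ, so that one crosses a fluorescence threshold earlier without faster aggregation. These would complicate a claim about mechanism, but all are real instrument differences affecting the lag you record, and keeping each study on one reader is a sensible response to any of them.

Finally, lag times become erratic near the dilution endpoint. The stronger dilutions should still give informative pairs, and random nucleation is unlikely to favour the same machine across six independent runs. A small difference might go undetected, but that would not undermine a consistent one.

I would go ahead as planned. I am fairly confident that the risk of wrongly blaming the instruments is low, and that consistently shorter lags on one would justify both your conclusion and assigning each future study to a single reader.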